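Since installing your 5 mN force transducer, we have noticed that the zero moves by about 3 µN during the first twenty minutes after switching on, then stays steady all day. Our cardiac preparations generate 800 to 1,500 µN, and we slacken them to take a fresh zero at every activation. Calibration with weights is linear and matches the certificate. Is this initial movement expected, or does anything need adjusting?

Yes, a small zero movement that settles within twenty minutes is normal warm-up behaviour as the sensor and electronics reach a steady temperature. Nothing needs adjusting.

The 3 µN is 0.06% of full scale and only 0.2 to 0.4% of the force your preparations generate. Taking a fresh slack zero at every activation removes even that offset, and your weight calibration confirms that sensitivity and linearity are correct.

Switch on about thirty minutes before recording or calibrating, for example while you prepare solutions and dissect, and carry on as you are. It would only need another look if the zero stopped settling, began to jump, or the calibration changed.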